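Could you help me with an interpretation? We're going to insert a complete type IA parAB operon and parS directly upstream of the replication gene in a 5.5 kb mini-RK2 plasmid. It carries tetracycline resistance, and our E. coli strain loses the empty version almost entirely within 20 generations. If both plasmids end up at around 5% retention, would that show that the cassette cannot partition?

Many people would first ask whether mini-RK2 is too stable for this assay, but yours is lost quite fast enough.

I'm more concerned that the thing being tested could disable the thing carrying it. DNA-binding proteins that migrate from their recognition sites can repress genes along the way. In your layout, ParB has only a short trip from parS to the replication gene, so it might leave too few copies to distribute. Your 5% could then be a false negative.

To make the result interpretable, enclose the operon and parS between single symmetric, high-affinity lac operators, excluding the origin, replication gene and marker. Put lacIq on that same plasmid and add no IPTG. Don't stop at the operators: extra repressor can make the difference between background retention and most cells keeping the plasmid, probably because bound LacI halts ParB. This hasn't been tested widely, so compare empty and cassette vectors with and without lacIq before drawing a conclusion.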